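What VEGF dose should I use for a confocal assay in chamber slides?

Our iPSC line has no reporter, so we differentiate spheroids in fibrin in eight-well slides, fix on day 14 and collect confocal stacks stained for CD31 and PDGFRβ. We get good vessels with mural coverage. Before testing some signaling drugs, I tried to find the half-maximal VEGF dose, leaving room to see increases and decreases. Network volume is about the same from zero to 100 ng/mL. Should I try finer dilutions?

Finer dilutions are unlikely to help, because you already have a full network at zero. Mixed cultures like yours probably provide their own growth factors. What supplementation mostly alters is the early behavior, shifting it from assembly within spheroids toward outward sprouting, and a day 14 stack can hide that. It still matters for drugs, which can wipe out vessels in one medium and leave them standing in another.

Split each slide between basal medium and medium containing 50 ng/mL VEGF plus 20 ng/mL FGF2. Give both halves the same drugs and a vehicle control from day 2 to day 12. Express each result relative to its own half's vehicle, and keep anything that exceeds control variability in either medium. Inspect shapes too, because CD31 also stains sheets and rounded cells. Repeat with fresh differentiations and test the drug-by-medium interaction.

This behavior has not been established across many lines. Fix a spare slide around day 6 to check that supplements really do increase sprouting in yours.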